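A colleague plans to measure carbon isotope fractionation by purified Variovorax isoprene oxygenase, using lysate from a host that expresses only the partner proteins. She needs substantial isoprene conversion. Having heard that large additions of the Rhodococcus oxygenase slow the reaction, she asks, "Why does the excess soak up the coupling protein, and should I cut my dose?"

The slowdown is real for iron-deficient Rhodococcus oxygenase: roughly 0.1 mg per mg of lysate protein fully revives propyne-treated lysate, while 0.25 gives less activity. Her explanation, though, is a hypothesis. Excess oxygenase might sequester coupling protein, or iron-free molecules might draw partners away from working ones. Nor need the Variovorax enzyme behave the same way. She should compare 0, 0.025, 0.1 and 0.25 mg per mg in duplicate at fixed lysate and volume, go higher if rates keep climbing, and use the fastest dose for her isotope incubations.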